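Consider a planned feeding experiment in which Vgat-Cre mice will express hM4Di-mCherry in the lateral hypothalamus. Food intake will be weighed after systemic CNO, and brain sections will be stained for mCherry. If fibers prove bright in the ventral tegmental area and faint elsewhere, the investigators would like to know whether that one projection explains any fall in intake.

Let A be the territory reached by the receptor-expressing neurons. Staining reveals only F, the part where their axons hold detectable receptor, so F lies within A. Systemic CNO acts on cell bodies and could therefore reduce output throughout A. Assigning the behavior to F alone assumes that F equals A.

That assumption is untested here, and in TH-Cre mice injected in the ventral tegmental area, the fusion can label less striatum than unfused mCherry. We therefore need a second estimate of A, the unfused reporter map U.

F and U are comparable only if they arise from equivalent cells. Hence use several mice per construct, matched for serotype, promoter, titer, injection and expression time. Stain together, image identically, and compare fiber label against cell counts in and around the lateral hypothalamus.

If the populations differ, obtain U from a distinguishable cell filler co-expressed with the receptor. If they match and U equals F, use F. If they match and U is larger, treat all of U as potentially affected and withhold the single-pathway claim.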